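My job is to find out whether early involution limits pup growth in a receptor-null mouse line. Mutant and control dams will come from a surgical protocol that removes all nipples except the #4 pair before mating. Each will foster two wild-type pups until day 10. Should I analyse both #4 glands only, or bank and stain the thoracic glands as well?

Unequal demand would be the first objection, but every dam gets two pups.

Explaining total output from one location makes me wary, because an unseen contributor could be failing. In intact dams, #3 can involute while #4 markers look normal, and the cause of poor growth gets overlooked.

That requires an unsampled gland that feeds the litter, and these dams have none. All their milk comes through the #4 teats. The thoracic glands will regress in both genotypes for lack of suckling, and can't explain a growth difference.

I'll take just the two #4 glands, fix one and freeze the other, and compare genotypes for alveolar abundance, pSTAT3, pSTAT5 and cleaved caspase-3.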